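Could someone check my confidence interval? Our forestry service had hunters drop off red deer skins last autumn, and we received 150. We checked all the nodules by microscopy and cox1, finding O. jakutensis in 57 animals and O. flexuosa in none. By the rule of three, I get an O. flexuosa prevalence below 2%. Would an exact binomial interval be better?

Neither interval is justified. The limit is roughly 3/(n × s), where s is your chance of detecting an infected deer. Unlike O. jakutensis nodules, which cling to skins, O. flexuosa nodules generally stay on the carcass, in the back fascia. Your s is unknown and might be almost zero.

Report 38% confirmed for O. jakutensis and give no bound for O. flexuosa. Next autumn, inspect each skin alongside its carcass before trimming, searching the thighs and the fascia from shoulders to sacrum, and identify the worms from each surface.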